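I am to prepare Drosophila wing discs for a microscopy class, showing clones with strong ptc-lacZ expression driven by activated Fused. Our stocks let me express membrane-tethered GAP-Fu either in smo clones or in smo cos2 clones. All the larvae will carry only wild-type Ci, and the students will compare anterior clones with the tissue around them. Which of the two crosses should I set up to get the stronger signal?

I should set up the smo cos2 cross, because removing Cos2 strengthens the signal from wild-type Ci with activated Fu. I would hesitate if the flies carried Ci variants missing Fu sites. In clones lacking Cos2, GAP-Fu can leave those unchanged or less active, even when they respond with Cos2 present. These larvae have only wild-type Ci, so there is no variant to misjudge and no need for extra crosses to assess one. I will stain the smo cos2 discs as usual and use them for the class.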